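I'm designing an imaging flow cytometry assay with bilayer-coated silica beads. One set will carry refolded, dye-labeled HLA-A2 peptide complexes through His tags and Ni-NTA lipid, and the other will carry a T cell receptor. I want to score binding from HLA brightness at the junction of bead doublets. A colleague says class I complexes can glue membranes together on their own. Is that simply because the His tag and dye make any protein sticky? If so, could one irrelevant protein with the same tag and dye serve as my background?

No, tagging and labeling don't make every protein sticky. On Ni-NTA giant vesicles, class I complexes prepared like yours cause adhesion and build up at junctions without a receptor, yet CD58, CD80 and SIRPα, anchored the same way, show no clear self-binding. An irrelevant protein could look clean while your HLA sticks.

The mechanism is much less certain than the effect. It could be that feeble attractions add up once a bilayer packs and orients the molecules, or that a damaged or clumped fraction spans the gap. Beads may or may not behave like vesicles, so test them directly.

Run HLA beads alone at the intended density, with a lipid dye, beside CD58 beads alone and a positive mixture of CD2 beads and CD58 beads. For each doublet, divide junction intensity by the two beads' summed free-surface intensities. Overlap gives 1, and HLA above both CD58 and the dye is binding itself.

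Give receptor beads their own color. If the HLA self-binds, gate on two-color doublets only, and accept the preparation if their enrichment clearly beats that obtained with marked beads lacking the receptor.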